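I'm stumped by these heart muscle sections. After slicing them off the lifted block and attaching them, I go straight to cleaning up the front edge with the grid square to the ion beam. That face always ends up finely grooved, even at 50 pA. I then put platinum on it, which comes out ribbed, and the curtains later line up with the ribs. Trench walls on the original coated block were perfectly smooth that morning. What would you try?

I'd put platinum on before the cleanup as well as after it. With the grid square to the beam, the ions enter through the section's broad face, which is freshly sliced and unprotected. Most likely its roughness gets drawn down the front edge as grooves, the platinum copies them, and the ribs seed your curtains. That would explain why your trench walls, cut through a coat, were smooth, and why lowering the current hasn't helped.

For the next batch:

- Attach the sections, then GIS coat with their broad faces square to the needle. Start with about 20 seconds, adjusting until a thin cap reaches right up to the front edge and survives the trim.
- Turn the grid square to the ion beam and cure the coat with brief ion scans until its appearance settles.
- Trim 1 to 2 µm off the front, cutting through well coated material. A cleaning cross-section at 1 nA should be gentle enough with the cap in place.
- Check the face by SEM, then return to the milling angle with it exposed to the needle and apply your usual coat. You still need this one because thinning comes from a different direction.

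Capping doesn't help in every lab, so trim one section before the first coat as a control. If it works for you, the capped faces should look smoother straight away. Confirm after thinning that they also curtain less.

If the precoated faces still groove, look at where the lines begin before lowering the current. Lines from the very top suggest a thin or lumpy cap, so check for frost and shadowing by grid bars, and deposit in shorter bursts. Lines starting partway down point to cracks, lipid droplets or other features in the muscle, so shift sideways or trim further back. A face that starts smooth and roughens later is probably collecting redeposition, so finish all nearby heavy milling before the final trim.

As a fallback, if the block's original coat survives on the front edge, skip the cleanup, top it up and thin from there. Sections that are already ribbed can be capped, retrimmed and coated again, provided they're still thick.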